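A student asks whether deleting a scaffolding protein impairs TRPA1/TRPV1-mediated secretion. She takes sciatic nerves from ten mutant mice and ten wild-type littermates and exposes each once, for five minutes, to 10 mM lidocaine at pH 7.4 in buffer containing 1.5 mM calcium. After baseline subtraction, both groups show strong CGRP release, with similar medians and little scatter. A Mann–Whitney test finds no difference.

**Question 1. When can matching responses conceal a channel defect?**

This happens at 30 mM lidocaine, where wild-type output drops and channel-independent release, partly driven by calcium stores, brings the genotypes together.

**Question 2. Does that apply here?**

It does not. She used 10 mM, where losing either channel would eliminate over 90% of the response.

**Question 3. What should she report?**

She should take the comparison at face value and report no detectable impairment, giving the difference and its uncertainty. A small effect remains possible, but no change of stimulus is needed.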